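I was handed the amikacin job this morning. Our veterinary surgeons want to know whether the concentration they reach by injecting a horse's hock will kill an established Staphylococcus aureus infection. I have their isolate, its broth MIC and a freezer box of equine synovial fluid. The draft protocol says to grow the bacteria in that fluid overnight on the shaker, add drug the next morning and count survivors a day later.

Overnight growth is customary, but I would probably be testing only visible clumps, and infected joints can also hold microscopic aggregates. I should let size set my dosing time. Shaken from 10^5 CFU/ml, S. aureus reaches 5–30 µm in roughly 6 hours and clumps visibly by around 9. Labs disagree on that schedule, so I'll first image a time course in our horse fluid. Then I'll dose separate cultures at each stage. Amikacin might perform differently against the two, and I need both answers before advising the surgeons.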